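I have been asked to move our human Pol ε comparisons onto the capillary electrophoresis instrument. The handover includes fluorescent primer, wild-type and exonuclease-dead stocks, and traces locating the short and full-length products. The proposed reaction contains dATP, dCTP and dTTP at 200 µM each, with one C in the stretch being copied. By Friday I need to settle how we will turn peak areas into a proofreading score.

My first concern is that C. Wild type crosses it roughly as often as exonuclease-dead enzyme, mostly by adding A, and a better detector cannot fix that. I will order a single-G template, withhold dCTP, keep the other nucleotides at 200 µM and use DNA in several-hundredfold excess over activity-matched enzymes. From peak areas I will calculate 100 × full-length / (full-length + stalled). Findings differ between labs, so I will run both stocks on G and C and confirm that G separates them before adopting the score.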